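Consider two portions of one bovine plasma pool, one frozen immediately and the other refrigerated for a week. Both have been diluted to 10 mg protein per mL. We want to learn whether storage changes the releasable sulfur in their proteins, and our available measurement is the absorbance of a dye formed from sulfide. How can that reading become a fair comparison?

Let m milligrams of protein contain S nanomoles of alkali-labile sulfur per milligram. If a fraction r is released and a fraction t of that is retained, the blank-corrected methylene blue absorbance at 663 nm is

A = k × t × r × m × S,

where k is absorbance per retained nanomole. Identically processed sulfide standards have slope b = k × t, so A/(b × m) = r × S.

Standards are already sulfide, so calibration cannot repair incomplete release. We must bring r toward one chemically. Adding ascorbate looks logical, yet alkali needs no reductant, and ascorbate markedly decreases yield in NaOH at 80 °C. We therefore use about 0.2 M trisodium phosphate, which varies less than NaOH, with 0.12 M SDS to keep protein soluble. Heating capped tubes for 45 minutes at 95 °C reaches the plateau.

Keeping t high requires about 40 mM zinc acetate from the outset, since late addition shrinks the signal roughly fivefold. Developing the washed pellet then gives S ≈ A/(b × m), in µmol/g.

Plasma can lower recovery, which an albumin spike checks. Because disulfides also yield sulfide, S cannot be equated with polysulfide content.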